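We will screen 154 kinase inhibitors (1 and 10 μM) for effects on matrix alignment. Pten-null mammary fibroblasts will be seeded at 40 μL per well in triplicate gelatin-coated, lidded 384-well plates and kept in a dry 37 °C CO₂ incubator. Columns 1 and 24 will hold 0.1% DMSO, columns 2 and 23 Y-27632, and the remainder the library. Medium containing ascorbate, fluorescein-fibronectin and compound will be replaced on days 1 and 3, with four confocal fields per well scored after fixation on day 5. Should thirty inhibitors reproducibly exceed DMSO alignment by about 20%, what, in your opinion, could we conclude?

The interpretation depends on whether the DMSO wells are a fair baseline for the library. Every vehicle well lies in an outermost column, while nearly all compounds lie further in. In a dry incubator, a lid slows evaporation but leaves the perimeter losing much more than the interior. As a rough estimate, edge wells could lose 10 to 25% of their 40 μL over each two-day interval, concentrating salts and medium components. Feeding resets the volume, but the stress then recurs. Edge temperature gradients during seeding can also alter cell distribution.

Matrix alignment depends on fibroblast density, contractility and days of deposition, so these differences could plausibly depress it by the 17% needed to make an inactive interior well look 20% better. Triplicate plates with the same layout would reproduce that bias. A clear Y-27632 response would show that the assay detects reduced alignment, but would not validate the baseline. Some inhibitors may truly increase alignment, yet thirty sharing a similar modest gain fits a low reference better.

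The result therefore would not establish that these inhibitors enhance alignment. The likeliest explanation is depressed alignment in the edge controls, which would also conceal modest real inhibition. Plate maps should be examined, particularly rows A and P, and hits compared with the interior library median and across doses. An all-DMSO plate would measure the positional effect. The screen should be run with humidification, liquid-filled unused perimeter wells, and controls scattered among randomized compounds. Only inhibitors that exceed neighbouring interior DMSO wells should count as enhancers.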